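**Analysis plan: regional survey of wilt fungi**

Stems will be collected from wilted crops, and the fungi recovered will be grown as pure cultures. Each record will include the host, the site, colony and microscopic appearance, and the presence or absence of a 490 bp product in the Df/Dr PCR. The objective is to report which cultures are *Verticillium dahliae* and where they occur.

PCR positives will be classed as presumptive even when host and morphology fit. *Gibellulopsis nigrescens* can satisfy all three criteria, and the primers can also amplify *V. isaacii* and *V. longisporum* A1/D1, so counting bands risks overstating occurrence.

Species assignment will rest on ITS1/ITS4 sequencing of every culture to be named. Weak reads will be repeated and mixtures repurified. Sequences will be aligned with authenticated references covering the ten *Verticillium* species and *G. nigrescens*, cut to a common length and analysed in a bootstrapped tree with *Gibellulopsis* as the outgroup. Best database matches will not determine names.

A confirmed record will require grouping with *V. dahliae* and no 310 bp A1f/A1r product in a run whose positive control works. The latter excludes *V. longisporum* A1/D3, which ITS cannot separate. Uncertain placements will go to actin sequencing, and unsequenced cultures will be tabulated separately.

Because cross-reaction rates are poorly established, screening runs will include known *G. nigrescens* DNA where available. A clean sequence will override a conflicting screen.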